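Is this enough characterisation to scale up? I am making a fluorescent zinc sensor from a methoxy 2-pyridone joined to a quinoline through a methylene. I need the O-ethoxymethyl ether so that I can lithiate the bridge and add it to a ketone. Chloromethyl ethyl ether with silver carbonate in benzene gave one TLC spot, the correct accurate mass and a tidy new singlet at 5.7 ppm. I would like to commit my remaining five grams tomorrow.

Get a carbon spectrum first. A single clean product from those conditions is probably N-alkylated, because the silver rule can reverse with chloromethyl ethers. None of your measurements separates the two possibilities. The carbon bearing those singlet protons does: it appears around 91 ppm in the O-ether and is expected at 71–78 ppm in the N-isomer. HMBC cross-peaks from the singlet to both carbons beside the pyridone nitrogen would confirm the latter.

This matters because the N-isomer can give a convincing wine-purple anion with LDA and still fail to add to your ketone.

To favour oxygen, drop the silver and go polar. Take a little pyridone at 0.3 M in dry DMF and add DIPEA (2 equivalents), followed by chloromethyl ethyl ether (3 equivalents). Keep that volatile carcinogen in the hood. Stir for 3 hours at room temperature, dilute with water and extract into ethyl acetate. Run a column starting from 9:1 hexanes/ethyl acetate.

You might get roughly four parts O to one part N. That is not established across substrates, so integrate your crude spectrum before committing the five grams.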